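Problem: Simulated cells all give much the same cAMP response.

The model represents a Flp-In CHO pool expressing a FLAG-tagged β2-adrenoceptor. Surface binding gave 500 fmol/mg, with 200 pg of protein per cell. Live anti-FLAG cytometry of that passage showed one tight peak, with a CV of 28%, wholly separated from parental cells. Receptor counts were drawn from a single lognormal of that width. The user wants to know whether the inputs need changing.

Resolution: Keep the inputs. A narrow distribution misleads when it is inferred from single-site integration and drug resistance alone, because pools of some receptors contain both negative and very bright cells. Here, staining has already shown one tight positive peak, so similar responses are a reasonable prediction. Use the ordinary mean, M = 0.602 × 500 × 200, or about 60,000 receptors per cell. Continue drawing from one lognormal with σ² = ln(1 + 0.28²) and μ = ln(M) − σ²/2.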